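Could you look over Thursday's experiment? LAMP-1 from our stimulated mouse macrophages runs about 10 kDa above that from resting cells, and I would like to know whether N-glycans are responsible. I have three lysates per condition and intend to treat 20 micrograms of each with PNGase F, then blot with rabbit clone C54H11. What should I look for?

Go ahead, and look for convergence near 40-50 kDa. I would change antibodies if you were probing mouse LAMP-2 with GL2A7, whose signal tends to vanish after PNGase F, although reports conflict and users should check it themselves. Your clone, C54H11, detects deglycosylated mouse LAMP-1, so that concern does not apply.

Denature each lysate and incubate matched portions with and without enzyme, then run them in neighboring lanes. If the gap persists without enzyme and closes with it, the resting and stimulated cells differ in LAMP-1 N-glycosylation.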